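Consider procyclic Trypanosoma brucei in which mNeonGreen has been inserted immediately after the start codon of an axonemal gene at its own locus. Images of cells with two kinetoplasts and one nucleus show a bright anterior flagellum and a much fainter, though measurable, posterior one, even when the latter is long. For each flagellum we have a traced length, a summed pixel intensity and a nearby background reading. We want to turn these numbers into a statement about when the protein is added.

Begin with what the camera records.

1. A flagellum of length L carries c tagged molecules per unit length, of which a fraction f have become fluorescent. If each gives k counts, and the traced region has n pixels with background b, the summed intensity is S = kfcL + nb.

2. Removing background and length leaves D = (S − nb)/L = kfc. Raw totals would make any short flagellum seem poor in protein.

3. Two flagella in focus in the same cell share k. The posterior one is new, so R = D(new)/D(old) = [f(new)/f(old)] × [c(new)/c(old)].

4. A slowly maturing fluorophore would lower the first factor and imitate late addition. Because mNeonGreen matures quickly compared with the hours needed to build a flagellum, that factor is close to one, and R approximates c(new)/c(old).

5. A protein installed as the axoneme grows has the same density in both flagella, giving R near one. A protein added afterwards is scarcer in the new flagellum, giving R well below one.

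6. The quantity c counts fusion molecules, so ask whether tagging could have hidden a delay. That concern arises when a C-terminal fusion gives equal brightness. Such tagging can erase the preference for the old flagellum, possibly through replacement of the 3′ untranslated region or disturbed interactions. Here the tag follows the start codon, leaving the C-terminus and the 3′ untranslated region intact, and the preference is plainly visible. Nothing has erased it, so the ordinary reading applies.

7. Compute R for every cell, omitting those with too little signal to give a meaningful ratio, and plot it against the length of the new flagellum.

Values that remain well below one as the flagellum lengthens show that loading lags behind construction. Report that the fusion is enriched in the old flagellum, supporting late incorporation.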